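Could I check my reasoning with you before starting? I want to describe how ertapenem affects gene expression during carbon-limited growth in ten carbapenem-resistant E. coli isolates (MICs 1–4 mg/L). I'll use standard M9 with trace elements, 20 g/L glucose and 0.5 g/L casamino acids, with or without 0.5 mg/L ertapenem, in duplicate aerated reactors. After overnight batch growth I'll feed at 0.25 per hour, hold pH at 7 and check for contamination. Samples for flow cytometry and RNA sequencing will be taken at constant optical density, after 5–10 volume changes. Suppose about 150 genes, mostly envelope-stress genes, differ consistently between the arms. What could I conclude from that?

In a chemostat, the pump sets the growth rate, and whichever nutrient runs out first sets the limitation, so let me check the feed. Standard M9 has 1 g/L ammonium chloride, or about 0.26 g/L nitrogen, and your casamino acids add roughly 0.05 g/L. With cells at around 12–14% nitrogen, that supports roughly 2–2.5 g/L dry biomass. Making that takes only about 5–6 g/L glucose, and you're supplying 20.

So these cultures won't be carbon-limited. Nitrogen should run out first, provided aeration keeps up, leaving excess glucose and probably some acetate. A constant optical density won't reveal this, since any limitation gives one.

Your 150 genes would still support an envelope-stress response to ertapenem, but under glucose excess and probable nitrogen limitation. You couldn't assume it carries over, because cAMP signalling, nitrogen regulation and porin expression differ between those states, and porins govern ertapenem entry.

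I'd drop the glucose to about 2 g/L, then confirm that residual glucose is near zero, ammonium remains, and biomass follows the feed glucose concentration.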